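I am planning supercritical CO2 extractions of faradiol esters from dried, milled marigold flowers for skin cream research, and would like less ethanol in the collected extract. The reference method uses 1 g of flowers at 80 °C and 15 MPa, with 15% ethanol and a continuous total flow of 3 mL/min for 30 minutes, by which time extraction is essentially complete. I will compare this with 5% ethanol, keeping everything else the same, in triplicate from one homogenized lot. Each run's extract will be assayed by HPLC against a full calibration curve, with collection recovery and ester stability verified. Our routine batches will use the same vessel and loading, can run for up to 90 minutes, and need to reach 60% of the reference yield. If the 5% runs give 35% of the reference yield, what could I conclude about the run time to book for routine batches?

With one homogenized lot, triplicates and a full calibration curve, I would trust the 35% itself. Less ethanol could have meant poorer trapping, and 80 °C could have damaged the esters, but your recovery and stability checks cover both. The missing material should therefore still be in the flowers, and your booking depends on how quickly it comes out after minute 30.

Your assay gives the total in the collection vial, with no record of when it arrived. If the weaker solvent is simply saturated, esters emerge at a steady rate, and you would reach 60% in about 51 minutes. If the rate falls in proportion to what remains, and everything is eventually extractable, you would need about 64 minutes. Both fit your limit, but both assume that the whole reference yield is readily available at 5% ethanol.

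Is it? Besides raising solubility, ethanol swells plant tissue and displaces compounds from the sites that hold them. That help may matter at 80 °C and 15 MPa, where CO2 has a fairly low density. With less ethanol, an accessible fraction might wash out in ten or fifteen minutes while the rest barely moves. That would also put 35% in the vial at half an hour, yet you might have only 40% at 90 minutes, and every routine batch would miss its target. Results differ between labs on whether weaker conditions level off early like this or keep extracting. The reference reaching completion doesn't exclude this, since it uses a different solvent mixture, and close triplicates would only confirm the same single point.

So you could conclude that 30 minutes is too short, but not that any permitted time is long enough. I can't tell from these facts which curve you have, though finding out costs only another hour per run and some extra injections.

Don't fix the booking yet. Extend your three 5% runs to 90 minutes, collecting separate fractions every 15 minutes, so that the first two still provide your planned comparison. Book the earliest time at which all three cumulative yields clear 60%, and if there is none, raise the ethanol.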